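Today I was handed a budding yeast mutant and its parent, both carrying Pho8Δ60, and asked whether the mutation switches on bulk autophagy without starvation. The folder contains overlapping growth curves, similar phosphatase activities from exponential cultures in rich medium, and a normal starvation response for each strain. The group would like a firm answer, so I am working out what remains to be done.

First I need to ask what these measurements could have detected. Activated enzyme builds up through autophagy and is diluted by growth, settling at flux × doubling time / ln 2 above background. With 90-minute doublings, a mutant working at a fifth of the starvation rate would give roughly a tenth of a four-hour starvation increase. I could easily miss that. The overlapping curves do not help, since the difference shrinks while background stays, and the starved cells were hardly dividing.

The essential change is therefore to stop division while the cells remain fed.

1. I will maintain three or more cultures of each strain in log phase overnight at 30 °C, including synthetic medium, where the approach has most support.
2. I will adjust them to OD600 0.3, take time-zero samples, and divide each three ways.
3. The first portion gets hydroxyurea to 200 mM, as a tenfold dilution of a fresh 2 M solution in matching medium. Rapamycin is unsuitable because it induces autophagy.
4. The second gets plain medium and regular dilution to remain exponential. The third goes without nitrogen for four hours.
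5. I will follow OD to confirm slowing, and pellet 15–20 OD units from both fed portions at four and eight hours.
6. I will compare activity per unit protein in the arrested strains. A rising mutant beside a flat parent indicates induction. A rising parent means drug stress has confounded the test.

For a positive result, I will verify TORC1 activity by blotting phosphorylated Sch9 Thr737 beside starved samples. I will also check that deleting ATG17 removes the signal and deleting ATG19 does not. Atg11 dependence would not establish selectivity. Autophagic bodies in electron micrographs of the untreated mutant lacking PEP4 would show that the drug is dispensable.

The precedent is only one hyperactive Atg13 allele, with dilution inferred. Arrested cells can also gain mass, so I will not quote absolute flux. Still, a negative after arrest would carry weight, whereas today's is inconclusive.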